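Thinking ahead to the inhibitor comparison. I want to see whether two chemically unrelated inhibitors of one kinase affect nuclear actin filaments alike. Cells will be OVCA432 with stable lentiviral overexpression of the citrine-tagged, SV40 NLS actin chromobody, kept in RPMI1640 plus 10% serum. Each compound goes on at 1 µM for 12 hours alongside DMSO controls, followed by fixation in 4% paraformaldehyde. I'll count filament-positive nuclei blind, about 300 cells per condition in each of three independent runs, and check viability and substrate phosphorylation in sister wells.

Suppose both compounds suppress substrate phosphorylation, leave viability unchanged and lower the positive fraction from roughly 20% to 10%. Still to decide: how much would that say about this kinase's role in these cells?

My first question is whether both compounds could act through something else. Kinase inhibitors at 1 µM often have additional targets, and reduced substrate phosphorylation shows engagement without proving exclusivity. Still, two unrelated structures would need to share a relevant off-target, or coincidentally produce the same halving. Unless their selectivity profiles overlap, I find the intended kinase the likelier explanation.

Then I think about the probe. An overexpressed, nuclear-targeted actin binder can increase nuclear actin or stabilise filaments, so 20% need not be the prevalence in parental cells. But the DMSO cells carry the same probe, so its presence alone cannot explain the fall. The drugs would have to change its abundance or localisation enough to remove half the positives. That seems less likely over 12 hours, and I can check nuclear citrine intensity in the same images.

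I also consider the cell cycle, since nuclear filaments can appear after mitosis or during replication stress, and unchanged viability doesn't exclude arrest. That could make the effect indirect, but it would still be a consequence of inhibiting the kinase.

I would take the result as good pharmacological evidence that this kinase's activity promotes the formation or persistence of detectable nuclear actin filaments in this reporter line, with inhibition halving their prevalence. It would not establish direct action on actin or the same dependence in unmodified OVCA432. An inhibitor-resistant kinase rescue would secure the target assignment, and probe-independent detection in parental cells would extend the claim to native filaments.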